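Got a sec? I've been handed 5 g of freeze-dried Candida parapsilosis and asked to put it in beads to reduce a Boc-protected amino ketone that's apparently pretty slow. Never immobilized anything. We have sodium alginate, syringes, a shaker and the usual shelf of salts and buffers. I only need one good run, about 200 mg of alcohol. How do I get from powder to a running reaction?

I'd use zinc alginate. With this yeast it can take slow ketones substantially further than the usual calcium, possibly because the reductase is a zinc enzyme. Zinc beads fade faster on repeated reuse, which won't matter for one run.

For all 5 g, dissolve 1 g of alginate in 50 mL of warm water and let it cool. Rehydrate the cells in 25 mL of water for 30 minutes, stir the two together for an hour, and drip from a syringe into 500 mL of chilled, gently stirred 2% w/v zinc chloride from about 10 cm. Harden for 12 hours, then rinse three times with 50 mM Tris, pH 7.5.

Put the beads in a 500 mL flask with 150 mL of 25 mM Tris, pH 7.0, containing 4% v/v isopropanol for cofactor recycling. Avoid phosphate and citrate, which dissolve the beads. Add about 400 mg of ketone (roughly 10 mM) in 2 to 3 mL of DMSO, and shake at 30 °C and 150 rpm, capped.

Zinc may not win with every strain or ketone, so first compare both bead types overnight at a twentieth scale, with an acetophenone control to confirm activity. For calcium beads, gel in 2% calcium chloride and include 10 mM in the buffer.

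Allow one to four days, checking TLC and pH daily. If it stalls, add fresh cells. Free cells are often faster and fine for a single run, though the workup is messier.

Finally, strain and extract both liquid and beads three times with ethyl acetate, since beads retain product. Skip acid washes to protect the Boc group, then dry and run a column.

C. parapsilosis is an opportunistic pathogen, so handle the powder in a biosafety cabinet and disinfect the waste. Zinc chloride is corrosive, and its solutions go in metal waste.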